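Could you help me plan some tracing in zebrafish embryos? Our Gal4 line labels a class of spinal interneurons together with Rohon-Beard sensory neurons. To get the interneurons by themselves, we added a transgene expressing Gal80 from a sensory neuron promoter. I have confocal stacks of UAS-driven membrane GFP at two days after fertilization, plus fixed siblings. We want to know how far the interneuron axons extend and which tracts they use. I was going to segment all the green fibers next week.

Keep Rohon-Beard cells on your list of possible fiber sources until you have seen that their somata lack GFP. Choosing a promoter that ought to be active in them does not establish that they make enough Gal80. In flies, an entire group can stay labeled while another is silenced: Clk206-GAL4 with cry-GAL80 retains the CRY-positive s-LNvs and DN1as. That gives no failure rate for fish, so check your own embryos. Otherwise, segmenting everything could credit your interneurons with long sensory axons.

1. Write down every cell type labeled by the Gal4 line without Gal80. Each stays a candidate until counterstained embryos carrying Gal80 show otherwise.

2. Catalog the labeled somata in each embryo you trace. Stain the siblings for GFP and Islet, and recognize Rohon-Beard cells by their large size and dorsal position as well, because Islet also marks other neurons. Search well beyond your tracing window, since their axons run for many segments.

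3. Trace any labeled Rohon-Beard cells before touching the interneurons. Their central axons ascend and descend in the dorsal longitudinal fasciculus, and their peripheral axons branch in the skin. Failure to see a skin branch is not enough to exclude one.

4. Assign what is left to the interneurons, provisionally. If an interneuron axon joins a labeled sensory bundle and cannot be followed, stop there and record its length as a minimum. Elimination works only where the unwanted anatomy is known and distinguishable.

5. Confirm the routes with an independent, more restricted driver, inspecting its labeled somata just as carefully. Concentrate on the axon tips, because your length estimates depend on them and overlapping fibers easily disguise an ending. Use a bright reporter if the line is weak.

If step 2 shows that an embryo has only interneurons labeled, you can segment it as you originally intended.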